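Dear colleague,

Cells react to our preparations, and we readily mistake the reaction for their character. Cartilage cells freed by overnight digestion, for instance, build up stress proteins that an analyst might attribute to life in the joint. Lightly fixing the tissue first stops this. Any step performed on living cells can leave such a mark. Now consider your project.

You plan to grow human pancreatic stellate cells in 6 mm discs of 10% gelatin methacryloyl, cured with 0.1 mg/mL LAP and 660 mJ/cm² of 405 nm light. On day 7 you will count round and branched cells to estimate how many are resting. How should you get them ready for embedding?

Your cells will experience curing just as cartilage cells experience digestion, and your count will include the consequences. Although they tolerate LAP or light separately, the combination can kill them even at this modest dose, probably through radicals. Dying cells stay round, so you would overestimate the resting fraction.

You need them alive, which rules out fixing. Instead, incubate them with the antioxidant N-acetylcysteine at 5 mM for two hours at 37 °C. Wash three times with PBS so that the gel still sets, then harvest and cure promptly. Expect networks within a week, but protection is partial, so use a live/dead stain before calling any round cell quiescent.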